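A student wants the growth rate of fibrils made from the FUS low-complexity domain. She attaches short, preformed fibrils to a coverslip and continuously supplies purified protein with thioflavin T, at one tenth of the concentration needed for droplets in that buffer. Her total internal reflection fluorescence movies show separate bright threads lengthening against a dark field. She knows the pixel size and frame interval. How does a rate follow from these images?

Trace each thread and measure its length in every frame. The justification comes from how the light is produced.

Thioflavin T fluoresces strongly when its internal rotation is restricted. A pixel therefore contains background, light from fibril-bound dye, and light from dye in any condensed liquid. When condensates are present, that last contribution exists from the outset, and droplets may look unchanged while amyloid forms. Timing conversion then calls for a bulk fluorescence half-time, backed by electron microscopy.

At one tenth of the droplet threshold, the condensate contribution is absent. Subtracting background leaves the fibril signal, so the end of a bright thread marks the end of a fibril, within optical resolution.

A trace spanning n pixels of size p has length L = np. Continuous supply holds the protein concentration constant, so steady addition gives L(t) = L0 + vt. Fit length against time to obtain v, noting any pauses separately. Optical blur adds a roughly constant length and hardly affects the slope. Report the distribution of rates across fibrils and independent chambers.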